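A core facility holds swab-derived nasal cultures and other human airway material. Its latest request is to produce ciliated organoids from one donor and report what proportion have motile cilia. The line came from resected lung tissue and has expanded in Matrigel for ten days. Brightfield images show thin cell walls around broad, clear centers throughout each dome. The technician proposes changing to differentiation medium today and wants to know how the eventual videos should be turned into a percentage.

A hasty percentage taken from the liveliest fields would overstate success, because the organoids that failed would never be counted. Both the correct score and the culture schedule follow from how visible beating arises.

In Matrigel, the cilia-bearing surface normally points inward. A positive video therefore generally requires a cavity lined with motile cilia. As an approximation:

Fraction beating = fraction hollow × fraction of hollow organoids that beat.

When the first factor is small, even a good differentiation medium gives little visible motion. That is the difficulty with swab-derived nasal organoids, which mostly remain solid during expansion. Four days in growth-factor-free Advanced DMEM/F-12 can open them beforehand. Support for that step is qualitative and results differ among laboratories, so anyone using it should check it against a direct switch.

This line, however, came from lung, and its broad, clear centers are lumens. The first factor is already close to one. Only the second needs raising, so the technician's proposal is right.

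1. Save today's images and collect some expanding organoids as a reference.
2. Change directly to complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT.
3. Replace the medium every other day.
4. From about a week onward, inspect the luminal edges at roughly 400×. Once beating is established, set one recording day for all wells.
5. Choose fields without regard to motion, and focus through every organoid in them.
6. Calculate 100 × the number beating ÷ the total number examined, keeping motionless organoids in the total.
7. Confirm differentiation by acetylated tubulin staining, or by increased FOXJ1 and SNTN expression over the reference.

The resulting percentage describes the whole culture, and obtaining it requires no pretreatment.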